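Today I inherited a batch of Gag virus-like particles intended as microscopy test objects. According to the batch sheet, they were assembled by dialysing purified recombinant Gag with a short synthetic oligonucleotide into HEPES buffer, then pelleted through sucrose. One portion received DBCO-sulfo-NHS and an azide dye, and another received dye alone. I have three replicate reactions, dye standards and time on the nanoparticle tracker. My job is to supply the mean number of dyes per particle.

Most people would divide the bound dye concentration by the particle concentration, and that is my first thought too. Before doing so, I should ask whether anything else in the tube could be holding the dye.

With Gag particles that bud from cultured cells, the answer would be extracellular vesicles. They come through a sucrose cushion as well and can take nearly all of an amine-directed label. But this batch was assembled from purified protein and an oligonucleotide. Nothing budded, and there is no source of vesicles. A mock-transfection control would have nothing to represent, so I'll use the ordinary calculation.

1. I'll remove free dye and unassembled Gag by size exclusion, staying in assembly buffer to keep the particles intact. The dye-only portion gets identical treatment.

2. I'll read the particle fractions against dye standards in that buffer, diluting into the linear range. Attached dyes can quench one another, so I'll cross-check by absorbance if there is enough material, allowing for light scattering.

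3. I'll count particles in those same fractions by scatter tracking, with a buffer blank. The size distribution will show whether labelling has caused clumping that would distort the count.

4. For each sample, I'll multiply dye molarity by Avogadro's number and divide by particles per litre, correcting both measurements for dilution.

5. I'll subtract the dyes per particle in the dye-only control, which accounts for dye retained without the click reaction.

6. I'll report the mean and standard deviation of the three reactions, noting that uncertainty in the particle count carries into the answer.

The result will be an average, so I won't claim that every particle is equally bright. An average is what was requested, however, and here I can attribute it to the Gag particles.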